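Dear colleague,

Standard strains bring their own peculiarities to an experiment, and we tend to publish these as discoveries. People studying Vibrio fischeri often remove a polysaccharide gene to stop cultures clumping. For reasons still unknown, a regulator then appears to repress a promoter on which it normally has little effect, even when both strains being compared share the deletion.

Enzymologists meet something similar when they make a kinase substrate in E. coli. It may come with phosphate attached, probably by the host, and their gels count this along with the phosphate added in the assay. In both cases, repeating the measurement confirms what the background contributed. That brings me to your schedule.

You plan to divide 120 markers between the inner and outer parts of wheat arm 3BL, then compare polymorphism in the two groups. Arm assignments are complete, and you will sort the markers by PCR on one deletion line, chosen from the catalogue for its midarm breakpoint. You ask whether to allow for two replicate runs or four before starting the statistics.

However many runs you choose, each consults the same genome, and any quirk in it returns every time. Surviving distal DNA would resemble that unnoticed phosphate. It would move outer markers into your inner group and could blur a real difference.

I know nothing against your line, but 1AL6, another standard wheat deletion, retains markers from beyond its stated breakpoint, possibly through translocation. So allow two runs, and spend the remaining time on two independent deletions breaking on either side of yours. Include several known distal markers. Each shorter arm should lack everything that the longer ones lack. If a line repeatedly fails this for several markers, redraw the groups without it before starting the statistics.

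Best wishes.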